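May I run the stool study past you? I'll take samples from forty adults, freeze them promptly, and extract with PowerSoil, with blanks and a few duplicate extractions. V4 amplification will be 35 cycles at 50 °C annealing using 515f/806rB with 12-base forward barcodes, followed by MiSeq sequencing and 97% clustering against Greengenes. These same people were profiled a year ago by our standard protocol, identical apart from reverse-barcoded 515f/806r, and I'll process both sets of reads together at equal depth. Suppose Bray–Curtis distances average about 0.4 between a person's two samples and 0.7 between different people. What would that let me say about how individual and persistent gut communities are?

Following the DNA from stool to distance, I first lose some from cells that resist lysis, but the same kit should leave behind much the same fraction each year. Next comes amplification, where the protocols differ. The 806rB primer adds degeneracy at one position, chiefly recovering marine SAR11, and the dominant gut taxa already match both versions. Moving the barcode should also matter little, because it sits outside the annealing sequence. After that, both sets share clustering, reference losses and depth.

Could the remaining bias mislead me? Protocol coincides with year, so it would mostly inflate the within-person distance, understating persistence. It cannot plausibly make each person resemble their own earlier sample, and I would expect it to be small beside a gap of 0.3. I would calculate between-person distances across years too, so both comparisons include it.

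I think you could say that gut communities are individually distinctive and that much of this persists for a year. At this OTU resolution, people share about 60% of their relative abundance with their earlier selves, against 30% with others. The 0.4 includes technical and day-to-day variation as well as lasting change, and it does not establish that the same strains persisted.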